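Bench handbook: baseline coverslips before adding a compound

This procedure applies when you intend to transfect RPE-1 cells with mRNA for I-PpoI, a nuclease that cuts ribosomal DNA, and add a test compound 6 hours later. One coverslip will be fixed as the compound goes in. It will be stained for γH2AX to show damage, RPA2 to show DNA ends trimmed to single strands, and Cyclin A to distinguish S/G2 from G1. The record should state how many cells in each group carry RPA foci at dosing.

A hasty reading of a late coverslip can understate how much trimming depends on stage, because in I-PpoI-treated RPE-1 cells it begins mainly in S/G2 and reaches G1 by about 4 hours. This record concerns only the state at dosing, so proceed normally.

1. Fix at 6 hours, because that is when cells meet the compound.
2. Score nucleolar RPA foci in damaged cells, because nucleoli house ribosomal DNA.
3. Set background with your usual inactive nuclease control, because uncut cells also show some signal.
4. Record each group's positive fraction as the 6-hour baseline.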